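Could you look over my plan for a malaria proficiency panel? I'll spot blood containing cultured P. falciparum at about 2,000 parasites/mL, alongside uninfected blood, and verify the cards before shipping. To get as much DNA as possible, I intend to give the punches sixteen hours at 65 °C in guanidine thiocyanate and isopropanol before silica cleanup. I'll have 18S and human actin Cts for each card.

Each Ct reflects the DNA that makes it through lysis and purification, and host and parasite fare differently. Overnight in this hot buffer, actin improves while scarce parasite DNA becomes undetectable, so correctly made positive cards would look convincingly negative. The reason is unknown, but shortening lysis prevents it.

Use 3 M guanidine thiocyanate with 16.7% isopropanol by volume for one hour at 65 °C, or two if you add kelch13, then purify at once. Include a previously verified low-density spot and a blank in every batch, and release cards only when both controls pass.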